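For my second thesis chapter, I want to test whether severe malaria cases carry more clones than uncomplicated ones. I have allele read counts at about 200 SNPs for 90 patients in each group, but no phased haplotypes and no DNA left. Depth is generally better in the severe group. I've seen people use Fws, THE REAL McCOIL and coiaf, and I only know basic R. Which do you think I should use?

I'd use THE REAL McCOIL's categorical method. It estimates clone number directly, suits 200 SNPs and needs no phasing. Your bigger problem is depth, because extra reads reveal minor clones and could create the very difference you're testing.

1. Downsample both groups to the same depth per SNP, perhaps 50 to 100 reads if your data allow. R's rhyper function does this from counts. Set anything shallower to missing.
2. Call heterozygotes with one rule, such as at least three reads and 5% for the minor allele. Code homozygotes as 0 or 1, heterozygotes as 0.5 and missing as -1.
3. Drop SNPs and samples with over 20% missing, noting the losses per group.
4. Run both groups together, assuming they share a source population, with 10,000 iterations and 1,000 burn-in. Set maxCOI to the highest clone number credible from independent local genotyping, or compare several caps, keeping the starting value, M0, within it. At low transmission a generous cap can inflate a few single-clone samples, while too tight a cap hides complex infections. Check that three seeds agree, and run longer if they don't.
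5. Compare mean clone number with a bootstrap interval, then model single versus multiple clones by logistic regression, adjusting for age and site. Repeat with parasite density added, since it affects detection.

Fws, from moimix, makes a useful second check, though it measures diversity rather than counting clones. I'd choose coiaf if you had thousands of SNPs.

If the difference disappears after downsampling, report both results, as depth may well explain it.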